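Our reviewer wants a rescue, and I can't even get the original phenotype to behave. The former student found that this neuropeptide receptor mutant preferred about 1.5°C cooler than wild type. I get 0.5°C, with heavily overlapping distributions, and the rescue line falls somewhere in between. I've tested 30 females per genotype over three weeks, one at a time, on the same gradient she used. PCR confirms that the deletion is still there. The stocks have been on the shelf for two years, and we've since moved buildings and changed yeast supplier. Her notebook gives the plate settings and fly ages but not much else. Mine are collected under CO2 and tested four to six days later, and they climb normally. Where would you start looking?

I'd start with genetic background. Two years on the shelf lets a mutant accumulate modifiers and drift from its control, which PCR won't reveal. Cross the mutant to a deficiency or independent null, and test alongside both heterozygous controls. A restored phenotype points to recessive modifiers. Meanwhile, start backcrossing the deletion and rescue transgene into your control for five or six generations, following the deletion by PCR.

Next comes time of day, since preference rises about 1 to 1.5°C through the day and some neuropeptide mutants differ only at certain hours. Her tracking file timestamps may tell you when she tested. Use a fixed two-hour window, interleave genotypes blind, and match mating status. A lone fly usually settles in about three minutes, so one reading then lets you fit 24 to 30 flies in that window. Mutants may settle more slowly, so first compare readings at 3, 10 and 20 minutes in each genotype.

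Then consider the move and diet. Compare her absolute values with yours, because a shifted wild type suggests conditions have changed. Check the plate surface, humidity and incubator temperature, and try the old yeast if those look right. Your CO2 recovery is ample.

Her 1.5°C may also be an overestimate, and your intermediate rescue isn't interpretable yet. With an SD of 1.5°C, you'd need about 36 flies per genotype to detect 1°C, and 140 for 0.5°C. Establish the effect first, then size the rescue accordingly. If it stays small after backcrossing, report that with its confidence interval and soften the claim.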